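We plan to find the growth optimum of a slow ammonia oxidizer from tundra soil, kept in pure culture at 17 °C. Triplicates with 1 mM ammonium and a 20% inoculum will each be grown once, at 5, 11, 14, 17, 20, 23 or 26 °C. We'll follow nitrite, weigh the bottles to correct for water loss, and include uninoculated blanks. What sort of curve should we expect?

Evaporation is the usual concern in such long incubations, but your weighing takes care of it.

What matters more is that each culture is judged on its first few divisions in a new environment. A stress that acts gradually can leave those divisions looking healthy, while the benefit of warmth to reaction rates appears at once. A brief test then counts the gain and misses much of the cost.

Your cells will come from 17 °C and double only about 2.3 times. Expect rates to rise with temperature, quite possibly peaking above 17 °C, with the warmest bottles perhaps starting briskly and stalling at low nitrite. Both the peak and the upper limit may be several degrees higher than the strain can sustain. Accumulating heat damage is a plausible explanation, though it is untested, and the evidence is too narrow to give you a correction to subtract.

A cold-adapted ammonia oxidizer can keep slowing even after its second passage at the temperature where it began fastest, so one extra subculture won't settle this. Take the peak, the temperatures either side and the 17 °C control through at least three passages, transferring 20% at 600–700 µM nitrite each time. Record the exponential slope of ln(nitrite) and the final nitrite for every bottle. Exclude temperatures where either keeps dropping against the control, and add passages if you can't tell. Report the fastest stable temperature as the optimum, and list short-lived activity separately. Reserve the incubators for a year or more, since the 5 °C bottles may still be unfinished by then.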